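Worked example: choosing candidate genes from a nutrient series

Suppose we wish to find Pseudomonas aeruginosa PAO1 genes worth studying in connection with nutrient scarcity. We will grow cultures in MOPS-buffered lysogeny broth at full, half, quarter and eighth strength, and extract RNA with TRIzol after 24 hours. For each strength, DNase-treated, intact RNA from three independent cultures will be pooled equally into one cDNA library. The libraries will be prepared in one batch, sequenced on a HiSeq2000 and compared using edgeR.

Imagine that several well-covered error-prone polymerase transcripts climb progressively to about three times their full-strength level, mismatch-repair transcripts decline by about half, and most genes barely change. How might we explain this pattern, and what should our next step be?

The pattern suggests that cells in poorer medium shift towards more error-prone DNA synthesis and less correction of mistakes, as expected in stress-induced mutagenesis. Both sets of genes are good candidates. Our next step is to confirm their expression by RT-qPCR in fresh, separately analysed cultures, and then test whether mutation rates change.

The explanation follows from what the genes do. Polymerases such as DinB and DnaE2 copy past damaged DNA at the cost of accuracy, and can be induced by the SOS response. MutS and MutL initiate the removal of replication errors. Raising the first activity while lowering the second would favour mutation from both directions. Because most transcripts barely change, a general shift in library composition is an unlikely explanation.

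We might hesitate over the pooling. With one library per strength, edgeR cannot measure variation between replicate cultures, so its P values would rest on an assumed or indirectly estimated dispersion. Could chance have produced our shortlist? An unusual culture could distort one pool, but it would hardly create a stepwise trend across four independently grown pools in several functionally related genes. Each pool also averages three cultures, good coverage keeps counting noise small, and the libraries share one preparation batch. For choosing candidates, the evidence is sufficient, and we can rank them by the size and consistency of their trends.

We should therefore measure the responding polymerase genes, along with mutS and mutL, in at least three new cultures per strength, using stable reference genes. We can then compare mutation rates at full and eighth strength with a rifampicin-resistance fluctuation assay, accounting for final viable cell numbers. If the rate rises in dilute medium, deleting the candidate polymerases or restoring mismatch-repair expression will show how much each contributes.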